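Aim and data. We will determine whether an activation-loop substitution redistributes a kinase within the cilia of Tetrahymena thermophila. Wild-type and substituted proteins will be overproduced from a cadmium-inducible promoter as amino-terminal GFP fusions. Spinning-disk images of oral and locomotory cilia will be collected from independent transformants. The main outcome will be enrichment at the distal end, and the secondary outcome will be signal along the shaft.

Rationale. The main comparison will be made under two tags. An overproduced, weakened Tetrahymena kinase can accumulate at tips as a GFP fusion and lack that enrichment as an mCherry fusion, while the active enzyme looks alike with both. The evidence is qualitative and limited to one mutant, so we will test ours directly. Additional GFP transformants or alleles cannot serve as this test.

Constructs. Both proteins will also be fused to mCherry, an unrelated monomeric protein. Promoter, linker, fusion position and host strain will be identical. A kinase assay must confirm that the mCherry wild type is active.

Expression. Fusion abundance will be compared on a common basis, and the four constructs will be imaged side by side at similar expression. If levels cannot be matched, a missing tip signal will be considered unresolved, since lower expression might account for it.

Measurement. Intensity will be plotted from base to tip for each cilium, keeping the two classes of cilia separate. Within each tag, mutant profiles will be compared with wild-type profiles. Basal, shaft and tip signals will each receive their own assessment, so that loss of one difference does not discard another.

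Interpretation. Tip accumulation under both tags will make a tag-specific quirk unlikely and justify trafficking experiments. That conclusion will be limited to overproduced protein. Accumulation under only one tag at similar expression will be reported as tag-dependent, with neither fusion designated as faithful.

Follow-up. In the event of disagreement, we will first attempt antibody staining of the untagged mutant at the same expression level. Cells lacking the antigen will be processed in parallel because antibody background sometimes marks tips.

Reporting. Pending such evidence, we will attribute to the substitution only those changes present under both tags, and describe the rest as properties of the particular fusion.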